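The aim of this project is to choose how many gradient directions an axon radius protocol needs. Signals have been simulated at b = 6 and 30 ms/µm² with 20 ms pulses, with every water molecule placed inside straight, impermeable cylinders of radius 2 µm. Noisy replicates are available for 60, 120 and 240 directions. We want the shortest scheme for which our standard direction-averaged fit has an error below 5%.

Each replicate will be fitted from its Rician-corrected spherical mean SM, using y = √b·SM and r⁴ = ln(y₆/y₃₀)/(κ₃₀ − κ₆). The factor κ = 7γ²G²δ/(48D₀) will use the simulated gradient settings and diffusivity.

A second radius from spherical variance is needed when unmodeled sources, such as glial processes, might make a repeatable estimate misleading. Here all water occupies one known cylindrical compartment by construction, so the standard fit suffices. We will calculate root-mean-square error against the true radius and select the fewest directions that meet the target.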